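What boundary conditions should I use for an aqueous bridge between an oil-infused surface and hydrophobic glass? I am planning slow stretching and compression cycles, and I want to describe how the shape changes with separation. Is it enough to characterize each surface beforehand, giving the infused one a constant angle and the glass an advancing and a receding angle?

A nearly constant angle suits the infused end, which does most of the sliding. The glass needs measuring in the bridge, because oil travels across to it. Its angle then covers a wider range than without oil and varies continuously with separation, with no plateaus, while its contact line hardly moves. Both dry limits and a lubricated-glass assumption give too narrow a range.

This is established for slow cycling of about 10 µL of glycerol–water, with 20 cSt silicone oil and one silane coating, whichever plate is on top. For other oils, coatings or speeds, check the behaviour under your own conditions.

Film several complete cycles from the side with oil present. For every frame, record the separation and fit the angle and contact radius at each plate independently. Plot these against separation, with stretching and compression as distinct branches. This captures the unequal motion, although how its predictions compare with dry-angle predictions remains unknown. Use those measured branches as your boundary conditions, and keep the dry angles for oil-free bridges.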